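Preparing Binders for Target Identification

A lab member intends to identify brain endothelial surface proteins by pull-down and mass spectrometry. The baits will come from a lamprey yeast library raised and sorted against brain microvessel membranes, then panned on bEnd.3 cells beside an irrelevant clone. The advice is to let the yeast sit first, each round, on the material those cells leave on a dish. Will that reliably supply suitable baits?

Unchecked, the pool may supply matrix-binding baits despite passing its control. Early recovery can be some three times higher on prepared matrix than on cells panned afterward. The advised procedure can deliver a cell-preferring pool, so yes, use it. It does not certify individual baits, and whether it outperforms cell selection alone remains to be shown.

1. Culture about 90% confluent bEnd.3 cells for 4–6 days in 5% dextran sulfate (about 500 kDa) to build up matrix.
2. Decellularize without enzymes to spare its proteins, and verify retention.
3. At 4°C, block matrix and normal confluent cells for 30 minutes in PBS with 1% BSA to limit background.
4. Still cold, rock about 0.85 × 10⁶ induced yeast per cm² on matrix for two hours to capture unwanted clones.
5. Collect free yeast in two washes and immediately rock them on cells for two hours. Wash three times to clear nonbinders, then harvest.
6. Do this from round one onward, recording both recovery fractions to reveal the pool's preference.
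7. Retest single clones on both substrates, since pools are mixtures, and use those favoring cells as baits.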